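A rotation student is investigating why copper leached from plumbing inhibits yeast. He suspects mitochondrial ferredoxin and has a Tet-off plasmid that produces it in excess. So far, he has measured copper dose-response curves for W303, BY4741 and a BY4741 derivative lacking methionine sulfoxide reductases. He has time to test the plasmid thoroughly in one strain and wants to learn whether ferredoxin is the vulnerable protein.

**1. Choosing the host comes first. Which should he use, and why?**

He should use plain BY4741. Its defect in the respiratory regulator Hap1 allows protection by extra ferredoxin to show. W303 seems attractive for its healthier mitochondria, yet it can give a false negative. The reductase mutant goes too far, because losing antioxidant defenses can remove the benefit or, with SOD2 deletion, turn it into harm.

**2. How should he measure protection?**

He should grow plasmid and empty-vector cells from OD600 0.1 at 30°C in minimal 2% glucose medium without doxycycline, both untreated and with enough copper to slow growth clearly. Across three or more independent experiments, he compares rates calculated as ln(2)/doubling time. A copper-specific gain justifies testing the protein directly for iron-55 loss.

**3. Would losing protection after restoring HAP1 refute his idea?**

No, it would show that rescue depends on background. In Hap1-proficient cells, he should instead ask whether weakened ferredoxin alleles cause sensitivity at a nearly harmless dose. Support for this host effect extends only to ferredoxin and copper, so another stressor would need a pilot in two backgrounds.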